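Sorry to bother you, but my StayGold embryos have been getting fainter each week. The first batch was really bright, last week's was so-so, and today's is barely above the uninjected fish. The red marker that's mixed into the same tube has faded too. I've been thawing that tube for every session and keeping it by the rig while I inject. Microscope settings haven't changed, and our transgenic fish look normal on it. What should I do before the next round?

Your mRNA has most likely degraded, so retire that tube and use a fresh one. Both colours have faded together while the transgenics look normal, which points to the injection mix rather than StayGold or the microscope. Repeated thawing and hours by the rig give any trace of RNase plenty of time to work.

If you have untouched stocks at −80 °C, check those and make a new mix. Otherwise, transcribe fresh capped mRNA, clean it up and dissolve it in RNase-free water. Divide it into single-use aliquots of about 2 µl and store them at −80 °C. On the day, thaw one, spin it briefly, keep it on ice and discard what's left. Use gloves, filter tips, and fresh water and phenol red, since a contaminated reagent would spoil the new batch too.

To confirm it, run about 200 ng of the old mix beside the new RNA on a fresh gel, after heating both in formamide loading dye at 70 °C for five to ten minutes. Intact transcripts give distinct bands, whereas degraded ones smear downwards or disappear. A NanoDrop reading won't tell you, because fragments still absorb.

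The other possibility is that you're delivering less, through a partly blocked needle or a change in drop size. Calibrate each needle in mineral oil, where a drop about 125 µm across is 1 nl, and recheck it partway through. Inject at the one-cell stage, using the same dose that worked the first time.

For the next round, inject the fresh mix into most of a clutch and the old mix into about twenty siblings, using separate needles. You should see the difference by late gastrulation. If only the fresh mix is bright, you're done. If both are bright, it was delivery. If both are dim, borrow an mRNA that's working for someone else. A good signal from that means you should remake yours with a new template and fresh cap reagent.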